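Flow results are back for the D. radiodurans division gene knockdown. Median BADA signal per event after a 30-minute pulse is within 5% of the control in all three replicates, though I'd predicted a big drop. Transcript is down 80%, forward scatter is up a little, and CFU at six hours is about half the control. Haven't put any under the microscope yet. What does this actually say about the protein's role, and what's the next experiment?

It says little about the protein's role in division. In D. radiodurans, a 30-minute BADA pulse labels the peripheral wall and leaves septa essentially dark, so even blocked septal synthesis could leave the signal unchanged.

The scatter and CFU would fit a defect in septation or cell separation, but flow can't establish that. An unseparated cluster counts as one event and one CFU, so bigger clusters could explain the lower CFU while masking less labeling per cell. Residual protein may also sustain synthesis.

Next, image both strains live at six hours after the same BADA pulse, with Nile red and DAPI. Use Nile red to score cells per cluster, cell size and absent, partial or complete septa in a few hundred cells. Faint septal BADA labeling is possible, so check how much the control shows.

Larger clusters with complete septa indicate failed separation, while enlarged cells with missing or mostly incomplete septa in Nile red indicate defective septation. If they look normal, check protein depletion and use time-lapse to look for death or arrest.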